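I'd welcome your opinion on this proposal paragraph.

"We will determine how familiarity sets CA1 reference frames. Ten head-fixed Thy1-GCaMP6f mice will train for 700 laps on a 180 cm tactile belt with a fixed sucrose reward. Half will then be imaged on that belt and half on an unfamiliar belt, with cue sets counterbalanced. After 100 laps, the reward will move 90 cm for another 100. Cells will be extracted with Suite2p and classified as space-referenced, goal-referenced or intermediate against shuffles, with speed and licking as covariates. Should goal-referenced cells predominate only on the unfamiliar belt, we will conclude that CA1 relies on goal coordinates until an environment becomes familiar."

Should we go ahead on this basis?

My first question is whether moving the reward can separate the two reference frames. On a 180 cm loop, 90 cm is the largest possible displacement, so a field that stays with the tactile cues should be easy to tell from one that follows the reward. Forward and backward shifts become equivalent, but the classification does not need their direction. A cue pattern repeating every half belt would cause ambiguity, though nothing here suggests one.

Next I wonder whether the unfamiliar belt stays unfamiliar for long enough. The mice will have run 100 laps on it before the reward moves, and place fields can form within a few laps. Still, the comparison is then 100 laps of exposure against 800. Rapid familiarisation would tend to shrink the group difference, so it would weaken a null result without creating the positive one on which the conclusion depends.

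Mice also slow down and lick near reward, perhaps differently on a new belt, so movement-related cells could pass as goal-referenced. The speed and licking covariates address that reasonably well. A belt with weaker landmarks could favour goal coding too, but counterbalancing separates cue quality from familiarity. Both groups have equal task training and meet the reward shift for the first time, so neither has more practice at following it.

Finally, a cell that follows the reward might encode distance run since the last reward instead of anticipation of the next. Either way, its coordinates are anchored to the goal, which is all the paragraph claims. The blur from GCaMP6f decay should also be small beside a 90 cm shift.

So I would trust the group difference, but would it show that goal coding lasts only until a belt becomes familiar? No mouse is followed to that point. The familiar belt is always the animal's first and the unfamiliar belt always its second, and swapping cue sets does not change that order.

This matters because a second belt teaches something that the first cannot: the cues are replaceable, while reward still comes every 180 cm. CA1 might then favour the dependable reward frame and keep doing so after the new textures are well learned. That would produce exactly your predicted result even if familiarity never restored spatial coding. I cannot say that it will happen here, and laboratories differ in how much goal bias they see in a second environment, so your own setup has to decide it.

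I would not go ahead with that conclusion as written. Add a group that completes the same initial training, runs 700 fixed-reward laps on the second belt, and only then meets its first 90 cm reward move. A return towards the first-belt balance would support familiarity, whereas continued goal dominance would point to the animal's history.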